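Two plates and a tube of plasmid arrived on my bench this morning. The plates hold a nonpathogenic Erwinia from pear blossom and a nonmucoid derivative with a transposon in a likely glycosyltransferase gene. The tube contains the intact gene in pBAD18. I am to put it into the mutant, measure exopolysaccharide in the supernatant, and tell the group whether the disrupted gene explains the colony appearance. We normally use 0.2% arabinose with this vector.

I need to vary expression, because our usual dose could give me a false negative. With many plasmid copies, the promoter's leak may be all the enzyme supply these cells need. Driving it hard could cut polysaccharide back to what the mutant makes.

First I'll build four strains by transforming each background with the clone and, separately, with empty pBAD18. I mustn't skip the wild type with the clone, since that strain exposes damage from overexpression.

My starters will contain no arabinose. I'll use glycerol in the assay medium, as glucose would dampen the leak. Every strain then gets replicate cultures at zero and 0.2%, plus 0.0002%, 0.002% and 0.02% if shaker space allows. Those middle doses are provisional and may not switch on all cells equally.

I'll take growth curves and harvest by phase, then divide polysaccharide by optical density. Dividing won't fix a culture that is running many hours behind.

For every dose, zero included, I'll work out percent rescue as 100 × (C − M)/(W − M). C is the mutant with the clone, while M and W are the vector-only mutant and wild type given the same dose.

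The uninduced numbers come first. If they show rescue reproducibly, the gene complements, whatever happens with arabinose. Wherever induction makes the clone-bearing wild type slower or less productive than its vector control, I'll mark failed rescue as uninformative. Partial rescue with a healthy wild type means I should raise the dose. I'll settle on the lowest one giving near-normal yield and normal growth. If none works, I'll test a single native-promoter copy before ruling the gene out.

I'll also check lipopolysaccharide banding if the mutation alters it, without assuming the same dose will repair it.

The support for this concern is just one gene in one strain, with no known mechanism. Running both induced and uninduced cultures will show how ours behaves.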